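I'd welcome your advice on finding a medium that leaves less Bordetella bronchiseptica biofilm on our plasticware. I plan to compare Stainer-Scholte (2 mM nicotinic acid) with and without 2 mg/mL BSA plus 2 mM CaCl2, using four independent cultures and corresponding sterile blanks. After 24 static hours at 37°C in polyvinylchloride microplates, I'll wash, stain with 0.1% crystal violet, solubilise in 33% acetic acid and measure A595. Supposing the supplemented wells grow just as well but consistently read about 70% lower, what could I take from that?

I picture a bacterium arriving in the well. At 37°C, 2 mM nicotinic acid steers it towards the intermediate Bvg state, which favours attachment. Could albumin remove that cue by binding it? There is only about 30 µM albumin, so even several binding sites per molecule would leave the nicotinic acid concentration almost unchanged.

Within minutes, albumin coats the PVC. Over the following hours, the cell meets that altered surface, while albumin and calcium may also change its secreted proteins and adhesiveness. It keeps dividing, but may remain suspended or attach loosely. At 24 hours the wash removes it if its grip is weak, which counts as success for your purpose. The staining that follows records what stayed, whatever its physiological state.

Could the supplement hide cells that remain attached? Most of it has been washed away before the excess dye arrives, and residual protein or calcium phosphate would tend to add colour, which your blanks check. I can't get a 70% drop from that.

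I would take it that BSA plus calcium leaves about 70% less stainable, wash-resistant biofilm on PVC under these conditions, without impairing growth. That makes it a useful medium for you, although it doesn't establish which ingredient acts, how it acts, or whether other plastics behave alike.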